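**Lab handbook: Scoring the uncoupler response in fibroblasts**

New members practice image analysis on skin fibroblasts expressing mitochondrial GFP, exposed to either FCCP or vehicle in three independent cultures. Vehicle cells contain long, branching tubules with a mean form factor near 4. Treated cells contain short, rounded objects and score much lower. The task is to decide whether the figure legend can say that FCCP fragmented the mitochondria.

Form factor can mislead when control mitochondria are dots scoring near 1, because budding and elongation then both raise it. These controls are tubular and score near 4, so the standard reading applies and the decrease supports fragmentation.

1. **Process both groups identically.** Use the same acquisition settings and thresholding rule, because changes in outlining alter the measured perimeter.
2. **Overlay several masks on their images.** This routine check confirms that the software has kept dim tubules intact.
3. **Calculate perimeter²/(4π × area) for every object.** Long, branched objects have a large perimeter for their area, so breaking them into rounded pieces lowers the value.
4. **Average by cell and then by culture.** Compare treatments using culture means, because cells sharing a dish are not independent replicates.
5. **Report the fragmented morphology.** If the decrease holds across cultures, state that FCCP fragmented the network and show representative images. Keep the legend about morphology, since establishing whether fission accelerated or fusion slowed would require time-lapse imaging.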